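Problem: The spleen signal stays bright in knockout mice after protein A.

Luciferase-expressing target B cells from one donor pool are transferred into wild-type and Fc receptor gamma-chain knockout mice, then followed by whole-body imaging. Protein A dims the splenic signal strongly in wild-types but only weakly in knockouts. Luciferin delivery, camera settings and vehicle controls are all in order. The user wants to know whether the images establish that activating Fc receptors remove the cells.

Possible cause: Protein A must first form complexes with the recipient's IgG. A lifelong knockout may carry different antibodies and make poorer complexes, which could account for the whole difference. Matching total IgG does not exclude this, because some subclasses support full depletion and others little or none.

Remedy: Repeat with the same IgG supplied to both genotypes.

1. Cross genotype with protein A or vehicle, with and without added IgG. If mice are scarce, keep the four supplemented groups.
2. Measure total IgG and subclasses in a pre-bleed.
3. Inject supplemented mice, including vehicle controls, with 1 mg of polyclonal human IgG from one batch, intraperitoneally, 24 hours before transfer. Monoclonal substitutes can cause fatal reactions on challenge.
4. Challenge four hours after transfer. Image at 72 hours and confirm serum IgG.
5. Within each genotype and IgG condition, calculate 1 − (treated signal / mean vehicle signal) after subtracting background. Check that IgG alone does not lower the signal.

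Interpretation: Report the genotype gap with a confidence interval. If it closes, these receptors are not required when suitable IgG is available. If it persists, a direct role is more plausible.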